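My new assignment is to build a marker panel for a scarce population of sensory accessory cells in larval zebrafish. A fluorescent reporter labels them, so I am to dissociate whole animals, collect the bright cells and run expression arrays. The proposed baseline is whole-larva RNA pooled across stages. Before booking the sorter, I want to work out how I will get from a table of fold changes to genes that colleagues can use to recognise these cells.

A large fold change will not be enough. In this sort of comparison, digestive enzymes from the pancreas can take the highest places even when the gate is careful and the cells look right. Useful markers can lie a hundred or more places down. Pancreatic cells may slip into the collection through their own fluorescence or faint reporter activity. Alternatively, the younger animals in the pool may lower its pancreatic content enough to make everyday carry-over appear enriched.

My first booking will therefore be a pilot. I need reporter-positive larvae and reporter-negative siblings sorted with the same settings, which will show whether autofluorescent cells get through. Then I need qPCR for elastase 2 and one accepted marker of my cells on four samples: the two collections, whole larvae of the sorting age and the proposed pool.

Should elastase be enriched only relative to the pool, I will replace the pool with larvae of the sorting age. Should it stay high against those too, I will look at the sibling sort. Where siblings give positive events, a tighter gate might help. Where they give none, cutting away the viscera might. After either change I will repeat the qPCR, looking for less elastase with the target marker preserved.

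Next comes the table itself. I will label the leading genes by organ and distrust any run of them from a single unrelated one. I will also find the accepted markers restricted to my tissue, since their ranks may indicate how deep to go. Genes that my cells share with the rest of the body are masked by a whole-animal baseline, so I cannot read low enrichment as lack of expression.

Finally, I need whole-mount in situ hybridization, because qPCR on the collected RNA cannot identify its cellular source. I will draw candidates from at least the first 150 or so ranks, and a gene will join the panel only when I see it in the right cells of an intact larva.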